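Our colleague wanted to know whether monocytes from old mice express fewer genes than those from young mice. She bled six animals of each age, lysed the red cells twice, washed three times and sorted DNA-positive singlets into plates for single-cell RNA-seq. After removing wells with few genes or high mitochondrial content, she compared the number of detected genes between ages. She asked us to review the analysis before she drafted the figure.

Roughly 40% of mouse blood leukocyte wells that pass quality control can contain haemoglobin transcripts, even after such careful preparation. Red cells and reticulocytes lack nuclei and can pass the DNA gate alongside a monocyte. Their globin, sometimes very abundant, consumes reads, so her comparison could mistake carryover for ageing.

She should score each well as the mean of log(CPM + 1), where CPM is normalised counts per million, over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and record globin's share of counts. Histograms of the score and each gene may show separate peaks, suggesting co-sorted cells. She should cut tiers at the valleys, or keep the continuous score if there are none.

The essential revision is to add that tier as a covariate in the model of detected genes, retaining clear monocytes with adequate non-globin depth. She should then tabulate tiers by mouse, plate and age, check that clusters do not follow them, and repeat the comparison in globin-free wells. Evidence for the expected frequency is limited, so she should report her own.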